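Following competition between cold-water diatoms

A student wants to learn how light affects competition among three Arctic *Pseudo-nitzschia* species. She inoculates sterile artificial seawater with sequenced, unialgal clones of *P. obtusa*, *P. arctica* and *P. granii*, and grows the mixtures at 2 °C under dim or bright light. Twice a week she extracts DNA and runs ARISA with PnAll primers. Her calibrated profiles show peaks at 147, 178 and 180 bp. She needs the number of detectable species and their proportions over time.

The choice of calculation depends on what could have supplied the template. In natural polar seawater or ice, PnAll also amplifies *Fragilariopsis oceanica*, giving a 190 bp fragment, and unfamiliar fragments may belong to further genera. Such peaks must be kept out of confirmed *Pseudo-nitzschia* richness and its denominator. These flasks, however, received only three known clones in sterile medium, and each peak corresponds to one of them. The ordinary calculation is therefore correct.

Richness is the number of peaks above the detection threshold, which should be held constant across runs. Relative abundance is the height of a peak divided by the sum of all peak heights in its profile. The 147 bp peak represents *P. obtusa*, 178 bp represents *P. arctica*, and 180 bp represents *P. granii*. Bins of 1 bp keep the last two apart.

The student should plot these proportions against time for each flask and compare the light treatments across replicates. Because ITS1 copy number can differ among species, the curves describe amplified copies rather than cell numbers.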